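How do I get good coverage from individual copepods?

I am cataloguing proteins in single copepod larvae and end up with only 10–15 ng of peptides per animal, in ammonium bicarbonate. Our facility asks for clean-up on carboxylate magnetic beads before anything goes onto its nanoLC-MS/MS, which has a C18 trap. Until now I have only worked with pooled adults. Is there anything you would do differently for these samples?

The usual approach is plain bead clean-up (SP2), perhaps with SDS as a carrier, but the first loses peptides and the second becomes risky at your scale. You can get away with 5% SDS at 250 ng. Near 10 ng, only about 0.1% clears properly, and 1% smears the peaks and leaves roughly a quarter of your identifications.

Odd as it sounds, add polyethylene glycol first. It especially helps hydrophobic peptides, and you can finish with more signal than uncleaned digest would give.

Dissolve equal parts PEG 200, 400, 600, 3000, 4000 and 8000 in water to 2% total. Put 0.75 µL into 14.25 µL digest, then add 6 µL beads (50 µg/µL) and 399 µL acetonitrile. Wait 5 minutes, magnetize and discard the liquid. After two 500 µL acetonitrile washes, elute twice in 54 µL of 2% acetonitrile. Spin, concentrate and acidify, including 0.001% PEG 20,000 in the vial.

Support for this is narrow, so try 0, 0.01 and 0.1% on a clean standard beside unprocessed aliquots. Tell your facility too, since traces of PEG remain and long-term instrument effects are unknown.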